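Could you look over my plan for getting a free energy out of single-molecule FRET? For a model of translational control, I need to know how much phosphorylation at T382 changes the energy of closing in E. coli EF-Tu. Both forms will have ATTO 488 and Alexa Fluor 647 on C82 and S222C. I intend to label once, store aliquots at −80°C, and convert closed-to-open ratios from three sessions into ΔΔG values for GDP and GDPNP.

The most valuable change is to measure both forms freshly labeled and never frozen. You will calculate ΔG = −RT ln(closed/open) for each and subtract, so miscounted molecules matter most when closed ones are scarce. An apparent doubling of one ratio shifts ΔΔG by about 1.7 kJ/mol. Thawed samples of this construct can unpredictably contain extra molecules at efficiencies of roughly 0.9 to 1, even when flash-frozen in glycerol. This hasn't been documented systematically, but you could easily count them as closed.

First, record fresh GDP references for both forms. The nonphosphorylated one should be reproducibly open for the most part, without a distinct population above 0.9.

Second, allow time for nucleotide binding, since measuring straight after adding GDP seems, also anecdotally, to raise the ratio. Incubate 0.5 to 1 μM protein with 10 mM nucleotide for two hours at 37°C, then dilute to 50 to 100 pM in 1 mM nucleotide. Confirm that longer incubation leaves the ratio unchanged.

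Third, check every thawed aliquot in GDP against its own reference, since incubation addresses a separate problem. Calculate ΔΔG only from fresh protein or matching aliquots, and replace any with increased high FRET.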